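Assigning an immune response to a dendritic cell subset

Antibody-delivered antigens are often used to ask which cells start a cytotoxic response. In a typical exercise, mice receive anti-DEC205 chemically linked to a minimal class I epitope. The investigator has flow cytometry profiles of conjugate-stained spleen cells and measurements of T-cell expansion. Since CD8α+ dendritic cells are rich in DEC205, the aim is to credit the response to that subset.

That attribution requires selective delivery, which receptor expression cannot guarantee. Even at ice temperature, a coupled minimal epitope may attach to dendritic cells lacking the receptor and resist receptor blockade. Linked oligonucleotides supply an additional route. Before assigning credit, preincubate each subset with unlabelled antibody, free epitope and, where relevant, non-stimulatory oligonucleotide, singly and together, then stain with targeted and cargo-matched isotype conjugates. Signal lost to free epitope calls for a longer peptide or genetically fused antigen before immunisation is repeated. Only one epitope is known here to behave this way, so test yours.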